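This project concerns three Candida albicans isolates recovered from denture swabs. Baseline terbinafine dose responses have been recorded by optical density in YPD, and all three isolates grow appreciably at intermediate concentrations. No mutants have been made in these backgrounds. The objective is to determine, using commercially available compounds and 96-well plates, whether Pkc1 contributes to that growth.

**Inhibitor.** We will use staurosporine. Although cercosporamide is more selective and works with other ergosterol drugs, it can conceal Pkc1's contribution with terbinafine and reportedly shields hypersensitive mutants from that drug. Because this choice rests on limited evidence, we will verify compatibility locally.

**Dosing.** Each isolate will receive the highest concentration retaining about 90% growth in a twofold staurosporine titration spanning approximately 5 to 1,000 ng/mL.

**Measurement.** Paired terbinafine gradients, with inhibitor or solvent, will extend from weak to strong inhibition. OD600 will be recorded after 48 hours at 30°C.

**Endpoint.** Blank-corrected values will be divided by the corresponding antifungal-free control. We will compare MIC80, the lowest concentration reducing growth by 80%, between arms.

**Negative results.** Acceptance will require enhancement of micafungin, demonstrating activity, and a separate check for interference with terbinafine. Improved growth at inhibitory terbinafine doses, or rescue of a hypersensitive reference strain if obtainable, will make the result inconclusive.

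**Positive results.** A reduced MIC80 will count as support for Pkc1 involvement, pending genetic confirmation, since staurosporine has many kinase targets.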